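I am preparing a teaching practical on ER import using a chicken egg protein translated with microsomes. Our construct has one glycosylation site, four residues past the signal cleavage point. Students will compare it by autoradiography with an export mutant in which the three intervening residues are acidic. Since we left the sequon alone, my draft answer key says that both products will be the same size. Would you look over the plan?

Your acidic residues sit directly between the cleavage site and the sequon. There they can stop glycan addition while cleavage proceeds, putting the mutant 2–3 kDa below the original. The original's ability to bind its export receptor co-translationally need not hinder its own glycosylation.

This does not happen to every acidic mutant, and reports are sparse and mixed, so rehearse the practical. Run both proteins beside their acceptor-to-glutamine counterparts, reading only protease-protected bands. If the mutant aligns with both counterparts and Endo H lowers only the original, your key should say "cleaved but unglycosylated."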